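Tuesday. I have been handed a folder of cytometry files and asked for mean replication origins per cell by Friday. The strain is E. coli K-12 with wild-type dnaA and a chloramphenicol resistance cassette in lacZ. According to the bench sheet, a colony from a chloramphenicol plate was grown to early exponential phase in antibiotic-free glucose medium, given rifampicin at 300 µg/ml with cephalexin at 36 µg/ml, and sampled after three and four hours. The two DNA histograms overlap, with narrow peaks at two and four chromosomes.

I need the final chromosome number to match the origin number when the drugs went in. That can fail when chloramphenicol is the arresting drug. Translation stops quickly, yet origins keep firing for longer than in rifampicin, and even narrow peaks give only an upper bound, perhaps a quarter high. Reports of that effect vary between labs, so for such samples I would check a split culture with each drug plus cephalexin.

Here, though, chloramphenicol was only in the selection plate. These cells were arrested with rifampicin and cephalexin, which is the treatment I would have chosen. I have nothing to correct or repeat.

Did the forks finish? The peaks are discrete and unchanged between the two samples, so I am satisfied that they did. Nothing about this strain suggests overproduced or hyperactive DnaA, which could defeat rifampicin.

I will gate single cells in the four-hour file, measure the fraction f in each peak, and calculate 2·f(2) + 4·f(4). That goes into Friday's report as origins per cell by rifampicin and cephalexin runout.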